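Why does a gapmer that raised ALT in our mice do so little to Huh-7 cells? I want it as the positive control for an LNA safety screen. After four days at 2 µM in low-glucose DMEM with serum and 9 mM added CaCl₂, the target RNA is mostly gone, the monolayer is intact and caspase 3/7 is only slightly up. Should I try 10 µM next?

**Accepted answer:** Replace the glucose with galactose before you raise the dose. Use glucose-free DMEM with 10 mM galactose and 10% FBS, and keep your 9 mM added CaCl₂.

Low-glucose DMEM still holds about 5.5 mM glucose, enough to support glycolysis while mitochondria are being damaged. On galactose, the cells need their mitochondria for ATP, so a faint response can become obvious cell death with strong caspase activity. Your knockdown already shows that delivery works.

Run a dilution series topping out at 2–3 µM in each sugar, alongside a gapmer your mice tolerated. Try two to five days of exposure. Toxicity tends to appear at around 48 hours and cell loss by 72, so a quiet first day means little. After subtracting blanks, divide by the no-oligo value for that sugar and calcium level, because galactose alters growth too.

You have a usable assay only when untreated galactose wells look healthy and the two gapmers clearly differ. Support for this approach with gapmers is still slim, so check more compounds with animal data before fixing cutoffs.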